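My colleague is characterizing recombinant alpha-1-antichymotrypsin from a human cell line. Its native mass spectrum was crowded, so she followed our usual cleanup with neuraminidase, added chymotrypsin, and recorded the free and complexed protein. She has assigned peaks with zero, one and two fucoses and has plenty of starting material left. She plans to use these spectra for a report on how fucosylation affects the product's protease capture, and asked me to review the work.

Every binding spectrum came from desialylated protein, whereas the report concerns the intact product. Seeing fucose after digestion does not show that its effect survived. In alpha-1-antitrypsin M1V, core fucose favors elastase complexes only while the glycan remains sialylated. The likely explanation, inferred rather than proven, is that fucose repositions the outer arms. Desialylated antichymotrypsin can retain glycan effects, so she cannot borrow the M1V answer either.

I would ask for the following work.

1. Most importantly, assay untreated and desialylated aliquots side by side with the same substoichiometric chymotrypsin dose, wherever both spectra can be resolved. Confirm complete digestion, because one sialic acid adds 291 Da and is easily mistaken for two fucoses at 292 Da.

2. Pair peaks that differ only by one fucose, 146 Da. Keep different branching patterns and any sequence variants apart.

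3. For each glycoform, calculate R = complex intensity/free inhibitor intensity. Then calculate F = R(monofucosylated)/R(non-fucosylated) for each treatment, from at least three independent experiments. A pair can share a reference only when F and its uncertainty lie within the assay tolerance around one. Check surprising values for residual sialic acid and overlapping adducts.

4. Identify linkages in another aliquot with neuraminidase and galactosidase. Antennary fucose protects one galactose, leaving that isomer 162 Da heavier than the core isomer. If GlcNAc adducts interfere, add N-acetylglucosaminidase to widen the gap to about 365 Da. Linkage matters because increasing antennary fucose can reduce this inhibitor's complex formation.

5. Locate the fucose by glycoproteomics, since different sites need not behave alike.

If F changes with digestion, the product claim must rest on the untreated measurements. If those cannot be resolved, she should label her findings as applying to desialylated material, and a null result would leave the intact protein's behavior open. In either case, these intensity ratios are not equilibrium binding constants.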